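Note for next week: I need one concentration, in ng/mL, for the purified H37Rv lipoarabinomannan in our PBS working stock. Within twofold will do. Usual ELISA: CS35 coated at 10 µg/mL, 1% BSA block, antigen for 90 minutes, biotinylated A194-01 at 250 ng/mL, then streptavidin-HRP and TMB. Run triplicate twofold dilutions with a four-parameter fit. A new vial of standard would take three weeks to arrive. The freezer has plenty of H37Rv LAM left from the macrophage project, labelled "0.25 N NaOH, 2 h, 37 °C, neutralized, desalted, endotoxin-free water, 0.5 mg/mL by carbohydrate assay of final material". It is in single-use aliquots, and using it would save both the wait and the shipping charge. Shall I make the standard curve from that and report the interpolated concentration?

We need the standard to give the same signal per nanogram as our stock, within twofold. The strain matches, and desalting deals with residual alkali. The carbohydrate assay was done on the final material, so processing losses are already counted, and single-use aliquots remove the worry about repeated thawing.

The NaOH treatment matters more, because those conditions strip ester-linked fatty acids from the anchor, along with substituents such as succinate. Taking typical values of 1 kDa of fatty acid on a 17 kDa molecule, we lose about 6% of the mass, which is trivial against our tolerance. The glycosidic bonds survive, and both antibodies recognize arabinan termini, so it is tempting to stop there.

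Our mass estimate assumes that a group matters in proportion to its weight, and that is untested. A succinate weighs very little, yet one sitting within an epitope could decide whether an antibody binds there. Likewise, a few fatty acids govern whether LAM forms clusters. A 6% change in mass therefore puts no limit on the change in signal.

Chemistry takes us that far without telling us whether the signal rises, falls or stays put. Only an experiment with this sandwich supplies the answer, which is that alkali-treated LAM saturates it at something like tenfold lower concentration. Exposure of masked termini is the likely but unproven explanation. The finding is narrow, though it covers our antibodies and purified antigen in buffer. A little of the freezer standard would match the signal from much more native stock, so we would report a value severalfold too low, with nothing in the fit to warn us.

We should order the native H37Rv standard, accept the three weeks and the shipping charge, and report the concentration from that curve. When it arrives, we can titrate both standards side by side at matched carbohydrate concentrations, over a range wide enough to capture both curves, to measure their difference directly.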